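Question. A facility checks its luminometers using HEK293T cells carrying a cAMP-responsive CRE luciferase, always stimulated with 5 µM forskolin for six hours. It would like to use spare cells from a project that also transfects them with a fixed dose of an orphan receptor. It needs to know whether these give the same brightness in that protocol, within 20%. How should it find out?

Model answer. Brightness merges several inputs, and a merged value can conceal a change in any one. In biofilm assays, for example, stain from a heavy surface ring can obscure extra growth on the well bottom. Here, a receptor activating both Gs and Gi could leave luminescence unchanged and be wrongly declared uncoupled.

That mistake requires an inference from the total to its parts. The facility needs only the total, at one receptor dose and one forskolin concentration. Cells with balanced pathways would serve as well as cells with an idle receptor.

It should compare the two preparations side by side under its normal protocol, across independent transfections, and accept the spare cells if the confidence interval for their brightness ratio lies within 0.8 to 1.2.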